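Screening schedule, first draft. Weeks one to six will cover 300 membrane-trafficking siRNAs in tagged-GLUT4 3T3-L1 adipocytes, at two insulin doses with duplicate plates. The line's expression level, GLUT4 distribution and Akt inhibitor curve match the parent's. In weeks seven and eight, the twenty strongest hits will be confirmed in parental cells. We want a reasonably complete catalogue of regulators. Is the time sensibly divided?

Comments. Everything passes through a model system first, and only its positives are ever checked against the original. That arrangement catches false alarms but cannot reveal what the model overlooks. Similarity in other respects is no guarantee, since sensitivity to one sort of treatment needn't carry over to another.

In this schedule the filter is the tagged line, and nothing yet shows that it responds to gene depletion. A GLUT4 reporter can match the native protein on your three criteria and still miss most knockdown effects. Why is not understood. All twenty hits might be confirmed while the catalogue lacks many real regulators, so some parental work belongs at the start.

1. Open with about ten known regulators, including Rab10, Stx16, Stx6, Trarg1 and Vps45, depleted to similar levels in both lines. Don't depend on Akt1/2 siRNA, which can be silent.
2. After 20 minutes with 0, 1 or 100 nM insulin, measure the surface tag in reporter cells, endogenous surface GLUT4 in parental cells, and transferrin receptor in both.
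3. Divide by non-targeting signals and regress reporter-line values on parental ones. Book the six weeks only if the GLUT4 slope approaches one, with scatter explained by replicate noise.
4. If the receptor agrees but GLUT4 is flat, move the screen into parental cells. Rescaling won't rescue it.
5. Reserve part of the final fortnight for retesting important negatives without the reporter.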